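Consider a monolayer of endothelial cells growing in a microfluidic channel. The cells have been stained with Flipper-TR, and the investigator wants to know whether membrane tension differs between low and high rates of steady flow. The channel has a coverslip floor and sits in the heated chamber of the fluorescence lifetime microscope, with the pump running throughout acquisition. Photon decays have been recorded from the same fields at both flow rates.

These decays can be analyzed as ordinary live measurements. Timing becomes a problem when cells leave a stimulus and recover before they can be imaged, as may happen when they are collected from a device outlet. In that case, one stains them alive and fixes them with paraformaldehyde while they are still perturbed, alongside an identically fixed osmotic control. Here the cells are attached above the objective and experience the flow while their photons are counted. There is no transfer during which the response could fade, and fixation would sacrifice the ability to follow each cell.

Select the plasma membrane of each cell and fit its decay to I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2). Keep the lifetime of the component carrying most photons, normally the longer one. Subtract each cell's value at low flow from its value at high flow, and summarize these differences across independent channels. Examine the lifetime maps for local changes that an average would conceal. An increase is consistent with higher tension, although lipid composition also influences the probe.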